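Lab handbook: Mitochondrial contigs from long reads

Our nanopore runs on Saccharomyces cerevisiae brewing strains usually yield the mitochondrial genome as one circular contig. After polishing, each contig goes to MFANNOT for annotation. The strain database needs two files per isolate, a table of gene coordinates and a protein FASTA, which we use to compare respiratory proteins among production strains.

Locate the genes with genetic code 4, then translate them yourself with code 3.

1. Run MFANNOT with `-g 4`. Under code 3, it accepts AUA as a start, although AUA is not an established initiator in yeast mitochondria. The AT-rich flanks are full of this codon, so many starts land too far upstream, however well the contig is polished. Code 4 has the same stop codons and introduces no premature stops.
2. Extract and join the exons at those coordinates, and translate with code 3, because that is the code Saccharomyces uses.
3. Delete MFANNOT's own proteins. They have leucine in place of threonine at CUN and isoleucine in place of methionine at AUA.
4. Set the translation table to 3 in exported records, so that later users obtain the right proteins.
5. Confirm that core genes open with AUG, and align their N-termini with curated homologs. False extensions stay in frame and pass checks for internal stops.
6. Inspect introns, truncations and readthroughs, since switching codes does not repair these.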